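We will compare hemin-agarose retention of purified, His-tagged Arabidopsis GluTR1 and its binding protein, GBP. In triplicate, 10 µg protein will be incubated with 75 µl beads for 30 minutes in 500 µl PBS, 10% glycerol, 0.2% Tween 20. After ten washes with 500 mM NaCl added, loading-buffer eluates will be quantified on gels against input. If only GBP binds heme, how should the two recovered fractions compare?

Each protein's recovery will be calculated as the eluted band divided by its own input, corrected for the proportions loaded. This accounts for differences in size and staining. Bead capacity should not restrict either protein, since 10 µg is only a few tenths of a nanomole and the immobilised hemin is in large excess.

Loading buffer releases anything left on the beads, so retention through the agarose or the His tag could be counted as heme binding. To erase or reverse the comparison, that background would have to survive the washes and rival the specific binding of GBP. Tween 20 and glycerol discourage sticking and aggregation, 500 mM NaCl weakens electrostatic adsorption, and ten washes remove essentially all trapped solution and most loosely bound protein. Histidines can coordinate hemin iron, but both proteins carry the tag, so it should add broadly similar background without favouring GluTR1. A faint GluTR1 band will therefore not be read as evidence of a heme site. Recovery of GBP need not be complete, because some specifically bound protein will also leave during washing.

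If only GBP binds heme, its recovered fraction should be clearly higher across the three replicates, with a distinct GBP band in the eluate and GluTR1 absent or present only as a small fraction of its input.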